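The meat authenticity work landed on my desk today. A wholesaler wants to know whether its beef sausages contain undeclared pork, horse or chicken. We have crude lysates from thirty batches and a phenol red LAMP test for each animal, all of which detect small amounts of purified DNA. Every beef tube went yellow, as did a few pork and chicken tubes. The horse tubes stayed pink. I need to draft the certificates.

The natural first move is to write "no horse detected", since the beef reactions show that the lysates support amplification. But beef is abundant and has its own primers. Phenol red responds to acid, and a weak horse reaction could make DNA without producing enough acid to shift it. That could happen in sausage lysate even though clean DNA works beautifully.

I need a separate detection limit for each animal in sausage. I'll blend each meat into sausage known to lack it, in replicate tenfold dilutions spanning our reporting threshold, and prepare lysates normally. Then I'll compare tube colour, a gel of those tubes run well away from setup, and qPCR on the lysates. Pink with a ladder means the dye missed product, while detection by qPCR alone points to weaker amplification.

I can't predict which set, if any, will lag. For now, all pink results go to qPCR before I sign. Later I can drop that check for targets that match qPCR in sausage and keep it for the rest.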